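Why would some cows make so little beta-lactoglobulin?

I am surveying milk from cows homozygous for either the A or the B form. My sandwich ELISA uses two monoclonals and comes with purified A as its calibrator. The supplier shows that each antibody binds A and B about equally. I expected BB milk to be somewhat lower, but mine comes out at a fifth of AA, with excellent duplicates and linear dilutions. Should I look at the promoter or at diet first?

First get purified B and give it its own standard curve. Measure stocks of both forms by A280, then dilute them on one plate in a milk-like matrix free of beta-lactoglobulin. Fit four-parameter logistic curves and check that they are parallel.

At every B dilution, calculate r = concentration read from the A curve / known concentration. If r holds steady, divide your existing BB results by it. If it drifts, rerun those milks against B. Keep the kit calibrator for both only if r is within your tolerance of one. Then check recovery of about five spike levels over several days.

The supplier tested each antibody separately, which says nothing certain about detecting a protein already held by the other. Capture may reshape a distant epitope, and close variants can differ severalfold in response. A constant bias leaves your duplicates and linearity looking perfect.

I cannot predict whether your pair does this. If you cannot obtain B, compare whey bands by stained-gel densitometry. Pursue promoters or diet only for the gap that remains.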